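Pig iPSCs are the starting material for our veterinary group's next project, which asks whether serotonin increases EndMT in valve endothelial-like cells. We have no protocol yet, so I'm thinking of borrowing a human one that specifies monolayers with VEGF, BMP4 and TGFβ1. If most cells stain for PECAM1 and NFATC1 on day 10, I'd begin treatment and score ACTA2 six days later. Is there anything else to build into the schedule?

Build in a day-16 identity check on untreated cells. Human iPSC monolayers specified that way can look convincingly endothelial on day 10, yet lose both markers and turn mesenchymal by day 16 with no inducer. That would leave serotonin little room to show an effect. Results differ between labs, and whether pig cells behave alike is unsettled, so assume early staining is insufficient.

The first recipe I'd try is one that gives largely stable, inducible cells in the human line iLB C16bm-s16. Seed on Matrigel at 50,000/cm² in E6 with 25 ng/mL Wnt3a, 100 ng/mL BMP4 and 10 µM Y27632. Feed daily on days 1–4 with E6 containing 20 ng/mL FGF2 and 50 ng/mL BMP4. Replate on day 4 at 100,000/cm² in E6 with 100 ng/mL VEGF-165, including Y27632 for plating only. Keep controls in that VEGF medium throughout. Copy the progenitor steps too, since non-valve monolayer protocols yield far fewer endothelial cells with VEGF alone.

Run one pilot comparing PECAM1, NFATC1 and ACTA2 in day-10 cells, untreated day-16 cells and cells induced with 100 ng/mL FGF2 plus 50 ng/mL TGFβ1. Start the serotonin work once untreated wells stay mostly endothelial and induced wells convert.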